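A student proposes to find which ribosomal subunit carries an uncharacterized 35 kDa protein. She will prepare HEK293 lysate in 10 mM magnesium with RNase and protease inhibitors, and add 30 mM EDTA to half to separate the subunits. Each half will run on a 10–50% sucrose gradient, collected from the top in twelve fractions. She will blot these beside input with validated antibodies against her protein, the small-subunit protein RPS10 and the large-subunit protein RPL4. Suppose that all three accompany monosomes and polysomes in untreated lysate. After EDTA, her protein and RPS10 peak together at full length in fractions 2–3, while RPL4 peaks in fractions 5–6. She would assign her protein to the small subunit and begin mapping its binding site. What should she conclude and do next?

The assignment depends on fractions 2–3 containing small subunits, so I would first ask what else could put her protein there. Degradation is unlikely, since it runs at full length, and the validated antibodies make mistaken identity unlikely too. Incomplete dissociation does not fit either, because EDTA exceeds magnesium threefold and the two markers have separated.

Release from the ribosome is harder to dismiss. Removing magnesium also loosens rRNA folding and can shed bound proteins. A freed 35 kDa protein would stay near the top, probably in fractions 1–2, and could trail into fraction 3 if it kept a partner. That could happen whichever subunit it came from.

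The matching RPS10 peak seems to answer this, but only if RPS10 itself stayed attached. From what I know of the ribosome, it is a fairly peripheral protein on the beak of the small subunit, so I would not assume that it survives 30 mM EDTA in place. Antibody validation says nothing about this.

The positions offer a rough check. A small subunit should travel about three fifths as far as a large one, so RPL4 in fractions 5–6 predicts small subunits around fractions 3–4. Her peak is somewhat higher. Unfolded subunits sediment slowly and twelve fractions are coarse, so this does not prove release. It does leave open that two freed proteins are sitting together just above the real subunit.

She can therefore conclude that her protein probably associates with ribosomes, but she cannot yet name the subunit, and I am confident that mapping would be premature. She should rerun the EDTA sample on a shallower gradient, spun far enough to separate small subunits clearly from free protein, and measure 18S and 28S rRNA in the fractions she blots. If her protein follows 18S into the gradient, she can start mapping on the small subunit. If it stays above the 18S peak, with or without RPS10, EDTA has stripped it off and either subunit remains possible.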